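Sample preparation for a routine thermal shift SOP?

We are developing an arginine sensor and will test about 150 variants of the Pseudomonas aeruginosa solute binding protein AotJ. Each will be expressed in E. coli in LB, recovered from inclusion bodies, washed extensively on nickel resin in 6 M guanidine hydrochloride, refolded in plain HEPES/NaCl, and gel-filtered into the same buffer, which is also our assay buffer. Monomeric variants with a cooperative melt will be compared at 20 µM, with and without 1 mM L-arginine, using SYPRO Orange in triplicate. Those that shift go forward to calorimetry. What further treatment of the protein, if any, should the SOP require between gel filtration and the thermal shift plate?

The serious hazard with a solute binding protein is that it arrives already occupied. LB and the E. coli cytoplasm both supply arginine, and a tight binder purified in its native state can carry it through several columns, melt high, and then show little response to added ligand. That would penalize the best variants. Here, however, the protein comes from inclusion bodies and is washed extensively while immobilized in 6 M guanidine. There is no folded pocket to retain arginine, so the usual remedy is already built in.

The next concern is whether anything puts ligand back. Arginine is a common refolding additive and would undo that work, but this refolding buffer contains only HEPES and salt. Guanidinium does resemble the arginine side chain. It lacks the amino and carboxylate groups that anchor the ligand, though, so any binding should be weak and rapidly reversible. Refolding followed by gel filtration should leave too little to compete with 1 mM arginine or depress the melt appreciably.

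Imidazole, if used for elution, and free leached nickel are removed by the same column. A trace of metal could stay on the tag, but it would be present in both halves of each comparison and could not sequester a fiftyfold excess of ligand. The tag, the dye and its solvent are likewise shared. HEPES at ordinary strength will absorb 1 mM arginine with little change in pH, and the protein is already in assay buffer.

Misfolding is a fair worry across 150 refolded variants, but requiring a monomer with a cooperative melt excludes most of it. A residual inactive fraction matters more for calorimetric stoichiometry than for detecting a shift. Further dialysis would cost time and protein without removing any identifiable interferent.

The SOP should require no further treatment. Dilute the gel-filtered monomer to 20 µM in the same buffer and run the plate as proposed. I am confident that this preparation gives protein sufficiently free of ligand for the screen.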